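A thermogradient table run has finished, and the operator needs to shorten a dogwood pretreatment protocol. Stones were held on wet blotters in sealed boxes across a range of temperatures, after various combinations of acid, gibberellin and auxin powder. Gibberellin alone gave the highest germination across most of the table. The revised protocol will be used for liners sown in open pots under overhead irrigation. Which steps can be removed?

Cutting the protocol to gibberellin alone could remove the very steps that the potted crop needs. Agreement across temperatures is little protection, because every box was closed and continuously wet. In draining soil, hormone alone can fail while a combination that looked worse indoors succeeds.

**Possible cause:** Irrigation may leach gibberellin, making scarification necessary for enough to enter. Powder may foster mold only in constant wetness. Both explanations are unconfirmed, and the reversal is known from a single species.

**Check:** Keep the doses from the table, and sow about 70 stones per treatment in production pots with routine watering. Include untreated stones, all three single treatments, acid plus gibberellin, and the complete protocol. Calibrate acid time for dogwood. Scarify, neutralize, wash and dry before the gibberellin soak, then drain and dry before powdering. Record live seedlings per stone sown for at least two months, and longer if emergence is slow.

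**Action:** Compare the groups with a binomial model, and remove a step only if the pots do as well without it. If every group fails, test seed viability.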